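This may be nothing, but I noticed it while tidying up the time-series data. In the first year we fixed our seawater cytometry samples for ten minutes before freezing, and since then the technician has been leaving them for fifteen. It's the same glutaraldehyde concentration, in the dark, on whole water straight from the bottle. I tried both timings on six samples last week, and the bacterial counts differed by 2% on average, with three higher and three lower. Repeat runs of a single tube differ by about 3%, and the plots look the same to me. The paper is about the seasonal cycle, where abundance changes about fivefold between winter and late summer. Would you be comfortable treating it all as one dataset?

Yes, I'd treat it as one dataset without any correction. Ten and fifteen minutes are both normal glutaraldehyde fixation times, and your comparison shows no sign that the change matters. The 2% difference is within the 3% you get from rerunning a single tube, it goes in both directions equally, and the plots look the same. Even a real bias of a few percent would have no bearing on a fivefold seasonal cycle.

There's no need to run more samples. A sentence in the methods will cover it, something like: "Samples were fixed for 10 min in the first year and 15 min thereafter; counts from six samples fixed both ways differed by 2% on average, with no consistent direction, comparable to the variation between repeat runs (about 3%)."

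Keep the six paired results with the data, along with the date of the changeover, in case a reviewer asks. I'd also write fifteen minutes into the protocol so that it matches what the technician does, and then get on with the paper.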